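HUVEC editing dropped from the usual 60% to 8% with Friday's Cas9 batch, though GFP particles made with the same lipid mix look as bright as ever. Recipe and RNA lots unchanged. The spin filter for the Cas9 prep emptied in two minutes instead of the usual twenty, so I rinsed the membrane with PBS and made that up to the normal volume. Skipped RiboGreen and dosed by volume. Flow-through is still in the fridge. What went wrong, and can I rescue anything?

Most likely the spin filter was torn or badly sealed and your particles went into the flow-through. Emptying in two minutes suggests a leak, so the membrane rinse would have been mostly PBS. The bright GFP prep argues against a problem with the lipids or cells.

Run RiboGreen on both the flow-through and the prep you dosed, with and without Triton. Plenty of RNA in the flow-through, mostly detectable only with detergent, means intact particles you can recover. Similar high readings with and without detergent mean free RNA, so remake. If both fractions have little RNA, check any saved washes, then remake if those are empty too.

To rescue it, dilute the flow-through in PBS today to bring ethanol below about 2%, since ethanol and low pH damage particles over time. Concentrate in a fresh 100 kDa filter at around 2,000 g, without letting it run dry. If encapsulation is above roughly 80% and size is near your usual value, dose by measured RNA and test on HUVECs, ideally beside a good batch. For an important experiment, make fresh particles, because RiboGreen won't tell you whether the mRNA is still intact.

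Next time, spin PBS through the filter first to catch unusually fast draining, and keep the flow-through until RiboGreen confirms recovery.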